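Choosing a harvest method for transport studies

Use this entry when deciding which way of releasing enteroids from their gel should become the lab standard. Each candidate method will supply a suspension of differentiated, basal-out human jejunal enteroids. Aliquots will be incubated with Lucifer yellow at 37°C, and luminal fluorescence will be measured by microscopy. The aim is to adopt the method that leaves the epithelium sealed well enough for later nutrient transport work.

Picking the method with the fewest bright lumens could mean rejecting your best preparation, because intact enteroids of this type accumulate the dye. Results are not the same in every lab, so verify the behavior in our lines before choosing.

1. Stain a fixed aliquot for actin or ZO-1 to confirm polarity, since apical-out enteroids exclude the dye. Set aside small, round, thin-walled, stem-like enteroids, which are reported to lack a proper barrier.
2. Load the lumens by shaking gently in DMEM F12 with 100 µM Lucifer yellow for 30 minutes at 37°C.
3. Wash three times in calcium-containing medium without dye. The junctions need calcium, and residual dye could replenish a leaking lumen.

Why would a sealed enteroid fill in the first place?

The route is unknown. The apical pump BCRP might carry dye in, or junctions might open briefly during handling. What is known is that calcium-dependent junctions hold it inside, so the test works with either route.

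4. Record each preparation's bright fraction. The result will apply only to these enteroids, because dark ones either never loaded or emptied in the washes.
5. Keep the samples at 37°C and measure bright lumens against local background at 30, 60 and 90 minutes after adding dye. Fading here points to leakage or bleaching.
6. Expose a parallel loaded aliquot to 2 mM EDTA for 30 minutes. This is the deciding comparison, since signal that persists untreated and drops with EDTA shows a working barrier.
7. If many enteroids are dark, image another aliquot in dye before and after EDTA. Filling only after EDTA means they were keeping dye out and should be scored by exclusion.

Retention may miss mild injury, so do not use it to rank close candidates. Adopt a harvest method whose enteroids hold the dye, or keep it out, until EDTA opens their junctions.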